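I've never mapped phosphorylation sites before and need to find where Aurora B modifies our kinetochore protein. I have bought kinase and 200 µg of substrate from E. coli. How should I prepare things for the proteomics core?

I'd give the core two gel bands from the same substrate batch, one from a kinase reaction and one from a matched reaction without ATP. The control matters because E. coli's own kinases can leave phosphate on a recombinant protein. Send them your exact construct sequence first, and confirm their preferred format.

For each 50 µl reaction, use 10 µg of substrate and about 0.2 µg of Aurora B in 25 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 1 mM DTT, with or without 0.5 mM ATP. Check that your kinase includes its activator INCENP, as it is much weaker alone. Incubate at 30 °C for an hour, ideally also taking a 10 minute sample to identify the preferred sites.

Before submitting, confirm that phosphorylation has increased over the control by Phos-tag gel or intact mass. If it hasn't, test the kinase on histone H3. Then run 2 to 5 µg on ordinary SDS-PAGE, stain with MS-compatible Coomassie and cut out the band, including any shifted material. Wear gloves and use a fresh blade to limit keratin.

Ask for LC-MS/MS with site localisation scores and a coverage map, since an uncovered region tells you nothing. Have both samples searched for phosphoserine, phosphothreonine and phosphotyrosine, and credit Aurora B only with sites that appear or increase with ATP. Aurora B sites follow basic residues, so trypsin can give peptides too short to detect, and a second digest with Glu-C or chymotrypsin is worthwhile. Keep phosphopeptide enrichment as a fallback for weak signals, and confirm the main sites with alanine mutants.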